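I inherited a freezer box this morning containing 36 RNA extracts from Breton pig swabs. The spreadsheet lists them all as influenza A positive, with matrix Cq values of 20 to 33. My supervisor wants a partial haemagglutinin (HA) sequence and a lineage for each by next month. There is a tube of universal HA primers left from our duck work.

My instinct is to use that tube and accept losing the weakest extracts. But working in ducks tells me little about how it fits pig viruses. I could lose most of the box, including samples at Cq 20. Another, more degenerate universal pair would still be a compromise.

So I need a pair for each lineage circulating here. I'll download recent French sequences and align pandemic H1, avian-like H1, human-like H1 and H3 individually. Each product should cross the cleavage site and measure 180–230 bases. I'll allow few degenerate positions and shift any primer whose 3′ end fits badly. All eight primers go into a single one-step RT-PCR at 0.2 µM apiece. Then I'll cut out the bands, sequence them and match them to references.

I should warn my supervisor that most extracts above Cq 30 will probably still fail. The evidence behind this approach is modest, so I'll try a known positive of each lineage first. If a strong extract gives no HA but amplifies neuraminidase, I'll examine primer fit before spending more RNA on repeats.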